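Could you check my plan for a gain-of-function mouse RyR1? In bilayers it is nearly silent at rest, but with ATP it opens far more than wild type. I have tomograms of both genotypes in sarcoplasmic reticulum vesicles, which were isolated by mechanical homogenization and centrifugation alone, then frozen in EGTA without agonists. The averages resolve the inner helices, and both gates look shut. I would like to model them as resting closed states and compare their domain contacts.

Averages like these come from receptors frozen in whatever states their surroundings favor. After solubilization in CHAPS with lipid, those surroundings can push a sensitized mutant mostly open while wild type stays closed. Your receptors never met detergent and remain in their own membrane, so that concern does not apply. Shut gates are what your resting recordings predict. Go ahead and build both closed models, confirm the gate radii, align them on the pore and compare the domain contacts with both maps filtered to the same resolution.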